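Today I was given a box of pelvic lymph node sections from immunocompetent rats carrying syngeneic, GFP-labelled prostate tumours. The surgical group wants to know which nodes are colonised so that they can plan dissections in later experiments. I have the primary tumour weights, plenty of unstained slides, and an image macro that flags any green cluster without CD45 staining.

That macro could be mapping where protein drains. Follicular dendritic cells can retain foreign reporter without metastasis, and they too form CD45-negative clusters. I will locate them with rat-validated CD21/35 and IgD stains, reject green meshwork following the bright CD21/35 networks, and count only intact, nucleated, GFP-filled cells lacking these markers. Macrophage speckles do not qualify. I will compare rats with similar primary weights, because growth also affects spread. I am extrapolating from tdTomato in mice, so I will check how many flagged clusters actually coincide with those networks.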